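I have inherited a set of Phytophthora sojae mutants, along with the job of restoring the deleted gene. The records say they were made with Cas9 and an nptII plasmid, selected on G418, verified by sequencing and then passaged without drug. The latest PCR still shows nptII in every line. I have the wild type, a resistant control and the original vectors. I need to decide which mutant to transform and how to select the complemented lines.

Resistance often vanishes during drug-free passage even though nptII DNA stays. So those bands don't tell me whether G418 is usable. If the old copy is entirely silent, a new one should still confer resistance, and changing markers would be needless work.

What could really cost me is a nearly sensitive line, since leftover expression would fill my plates with false positives. I'll compare the mutants with both controls on 50 μg/ml G418 and discard anything that creeps outward. Then I'll require a blank nptII RT-PCR, with actin and the resistant line proving the assay works. Experience with this is limited, so I also want to see no-plasmid protoplasts thrive without drug and give nothing on it.

I must check the maps too. If nptII itself replaced the gene, or background won't go away, I need another selection.

Otherwise I'll deliver fresh nptII with a donor recoded synonymously at the guide sites, in case Cas9 lingers. I'll trust phenotypes only after single-zoospore purification, genotyping and comparing the restored transcript with wild type at the appropriate stage.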